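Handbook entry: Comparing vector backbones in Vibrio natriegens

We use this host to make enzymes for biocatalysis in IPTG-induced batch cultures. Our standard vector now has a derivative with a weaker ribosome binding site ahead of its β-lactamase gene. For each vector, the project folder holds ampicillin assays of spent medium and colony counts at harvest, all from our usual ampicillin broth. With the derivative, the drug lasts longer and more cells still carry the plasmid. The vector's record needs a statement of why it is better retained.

Run an antibiotic-free comparison before writing that statement. Making less β-lactamase both spares the drug and lightens the cell's workload, and cultures in ampicillin cannot separate these effects. In induced E. coli T7 cultures, essentially the whole gain can persist without the drug. Whether this host behaves likewise needs testing.

1. Find the host's minimum inhibitory concentration (MIC) and an agar concentration that kills it while letting each construct plate fully. The usual dose may kill carriers of a weakened marker, making them look plasmid-free.

2. Grow both vectors with and without ampicillin, each with and without IPTG, in replicate. The drug-free cultures matter most because selection cannot act in them. Uninduced cultures show whether production drives the loss.

3. Sample at induction, every few hours, and overnight. Plasmid-free cells may eventually overrun both cultures, so a late sample alone can hide a difference.

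4. Plate on selective and plain agar. Retention is the selective count divided by the plain count, corrected for dilution.

5. At each time, subtract the standard vector's retention from the derivative's, separately with and without ampicillin. Similar gains mean that longer selection is not the explanation. A gain that shrinks or vanishes without the drug supports a role for selection.

6. Measure how long ampicillin stays above the MIC, and compare that with the production period. Even a longer-lived drug may be gone for most of it. Do not extrapolate from half-life, which can err in either direction.

7. If the gain persists without ampicillin, record it as independent of selection and probably due to lower marker burden. That burden can matter even when the product seems far costlier, although this test does not prove it. List drug stability separately, and claim better growth or yield only if you have measured it.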